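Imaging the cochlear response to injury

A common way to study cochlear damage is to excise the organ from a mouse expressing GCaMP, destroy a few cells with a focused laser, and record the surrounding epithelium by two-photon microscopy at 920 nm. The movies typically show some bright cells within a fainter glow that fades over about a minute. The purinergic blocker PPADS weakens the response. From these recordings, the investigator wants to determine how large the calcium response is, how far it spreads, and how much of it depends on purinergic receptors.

Such movies can arise from two sources. GCaMP reports calcium, but damaged epithelium can also brighten without any indicator, presumably because ATP shrinks supporting cells and alters the tissue's optics. This second signal also lasts about a minute and is reduced by PPADS, so neither timing nor pharmacology separates them. The first step below is therefore the essential one.

1. Ablate indicator-negative littermates, matching age, cochlear turn, depth, laser power, detector gain and lesion size. Use several, because the signal is intermittent.
2. Immunostain for GFP to identify expressing cells.
3. On standard-deviation projections, outline those cells separately from diffuse patches. In mosaic tissue, compare non-expressing neighbours.
4. Subtract background from a quiet region. Take F₀ from the 30 seconds before ablation, and calculate ΔF = F − F₀ and ΔF/F₀. Count responses that exceed baseline by three standard deviations and then decline. Compare genotypes by ΔF too, since dim baselines inflate ratios.
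5. For diffuse activity, count pixels above a fixed threshold suited to baseline noise, subtract the preceding 30-second running mean, and integrate positive deflections. Exclude the deflection immediately after ablation, assessing that period with regional traces.
6. Test PPADS within each cochlea, in both genotypes, using a fresh site for each lesion. Include drug-free pairs to control for order. Pooling across animals can hide the effect.

Attribute brightening to calcium when it follows expressing cells and clearly exceeds the negative response. The drug-induced reduction should also exceed that in negative tissue. Inspect single cells, whose staggered transients can average into a slow curve. Without these controls, report a PPADS-sensitive fluorescence increase.

Damage-evoked calcium waves are well established, and bright, sharply cellular signals are probably mostly real. Evidence on the indicator-independent signal is limited and its relative amplitude is unknown, so measure it on your own microscope.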